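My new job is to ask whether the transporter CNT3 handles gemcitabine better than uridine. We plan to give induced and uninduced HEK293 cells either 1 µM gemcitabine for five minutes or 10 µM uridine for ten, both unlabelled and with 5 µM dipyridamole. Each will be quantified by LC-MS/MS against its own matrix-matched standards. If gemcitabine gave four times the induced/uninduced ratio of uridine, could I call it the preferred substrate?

The compounds will ionise differently, but their separate calibrations take care of that. My real difficulty is that each ratio rests on a leftover amount, measured after interfering with loss. Leftovers track delivery only if loss is comparable. Yeast prion work has this problem too: a mutant may release more protein from aggregates and show no rise in soluble protein, because recapture drains the pool.

For me, the drain runs through the equilibrative carriers ENT1 and ENT2, and dipyridamole plugs both. Cells contain their own uridine but no gemcitabine of their own. Retained uridine might inflate just one of my denominators, although that explanation hasn't been tested. I would then credit CNT3 with a preference that came from the controls.

So I couldn't draw that conclusion. Dipyridamole increases the uridine control almost fourfold against a doubling in induced cells, whereas it leaves the gemcitabine control low. I'll run each substrate with no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and dipyridamole, with substrate-free blanks for each. For fold-change tests I'll choose separately from those ratios, expecting NBMPR for uridine and dipyridamole for gemcitabine. To compare transport itself, I'll use one shared inhibitor condition and calculate clearance, the induced rate minus the uninduced rate divided by substrate concentration, while uptake is linear.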